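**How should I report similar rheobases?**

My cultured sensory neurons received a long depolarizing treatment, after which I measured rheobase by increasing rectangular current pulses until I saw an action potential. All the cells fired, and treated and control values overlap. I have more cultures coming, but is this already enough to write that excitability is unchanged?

**Best answer:** Not yet. One spike at pulse onset can survive a substantial loss of sodium current. People avoid ramps because they inactivate sodium channels, but that is probably what makes them sensitive here.

Test each new cell with both waveforms. Increase 1 s ramps up to a fixed ceiling, below which most controls fire. Compare ramp rheobase, treating failures as censored at the ceiling, and compare failure rates by Fisher's exact test. Verify that those cells still fire to steps. Finally, extend your pulses to four times rheobase to see whether repetitive firing has been lost.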